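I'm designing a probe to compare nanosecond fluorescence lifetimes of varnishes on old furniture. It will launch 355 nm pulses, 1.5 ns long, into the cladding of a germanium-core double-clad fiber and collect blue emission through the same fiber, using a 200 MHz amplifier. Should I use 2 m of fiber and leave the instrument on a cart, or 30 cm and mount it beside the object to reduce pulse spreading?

Notice that your excitation travels through a material that can itself emit in the band you collect. A detector cannot tell who contributed what, so whatever the light path does gets assigned to the specimen. Brain imagers meet this when a running mouse's cortex brightens and dims as though calcium had changed, possibly because of changing absorption by blood.

Your interfering material is the doped core, which adds light instead of removing it. That light arrives early, shortening apparent lifetimes most for the dimmest varnishes. Two coatings with the same decay could therefore look different.

You might expect less fiber to mean proportionally less glow. In tissue probes of this design, however, the glow is mainly a burst from the launch end, probably because light entering the core is quickly absorbed. Extra length delays the specimen's pulse by about 10 ns per meter, and 1.6 m can separate the two. Your options give 20 ns and 3 ns.

Take the 2 m. Evidence beyond one instrument is thin, so compare varnish with a nonfluorescent blank. Both should show the burst, and only varnish the later pulse. If so, gate from the valley through five to seven lifetimes, and calibrate the delay with a known dye.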